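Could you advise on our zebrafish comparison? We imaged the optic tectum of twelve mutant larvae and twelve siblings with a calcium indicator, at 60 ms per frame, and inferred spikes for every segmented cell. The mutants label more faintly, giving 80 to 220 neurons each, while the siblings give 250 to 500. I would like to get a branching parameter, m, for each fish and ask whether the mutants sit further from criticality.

Compare all fish at one common, sufficiently large neuron count. Summing a fixed subset of cells into slow frames makes multistep regression underestimate m, so faint labelling alone could make your mutants look less critical.

For each fish, draw random subsets of several sizes. Regress summed activity A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Blind to genotype, choose a count where m levels off, provisionally 125 or more, although that figure rests on one model. Average repeated draws there, and report by genotype the fish excluded for falling short.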